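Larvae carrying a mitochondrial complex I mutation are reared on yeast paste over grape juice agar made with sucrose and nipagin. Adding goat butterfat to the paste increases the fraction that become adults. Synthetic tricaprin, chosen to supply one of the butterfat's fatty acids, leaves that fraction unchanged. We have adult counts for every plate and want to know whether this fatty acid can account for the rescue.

Each count reflects baseline viability, help from the supplement and harm from the diet. Let S be unsupplemented survival without nipagin, B the net benefit of tricaprin, and N the cost of nipagin, which can harm mitochondria. Let M be any extra loss when the two meet.

With nipagin, controls survive at S − N and treated larvae at S − N + B − M. Subtraction removes N but leaves B − M, so a null result could mean either no benefit or a fully masked one. Butterfat cannot settle this, because it need not suffer the same extra loss.

Without nipagin, the difference is simply B. Therefore M equals benefit without nipagin minus benefit with it.

Before rejecting tricaprin, run plain paste, tricaprin and butterfat on both agars at unchanged doses, including healthy larvae to expose toxicity. Use at least five fresh plates of 25 first instars per condition, note microbial growth, and estimate uncertainty between plates.

A clearly positive B shows sufficiency on that medium, but compare it with butterfat before claiming the whole effect. Masking is documented in only one mutant, so M must be measured.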